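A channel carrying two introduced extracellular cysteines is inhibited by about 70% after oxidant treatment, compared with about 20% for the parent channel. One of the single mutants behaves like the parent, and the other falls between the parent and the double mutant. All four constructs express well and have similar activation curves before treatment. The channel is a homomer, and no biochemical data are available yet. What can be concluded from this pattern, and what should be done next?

The pattern is compatible with a disulfide between the introduced cysteines, but does not establish one. One cysteine increases oxidant sensitivity by itself, so that single mutant is the comparison that matters, and normalizing to the parent could overstate any crosslink's effect. In a homomer it could bond to its own copy in another subunit, pair with a native cysteine, or be oxidized without crosslinking.

The extra inhibition in the double mutant is encouraging, because the second cysteine does nothing alone. However, that substitution could simply make the first more reactive. Similar activation curves argue against a major gating disturbance but do not exclude this.

I would proceed in this order:

1. Test reversibility in all four constructs. Pretreat with fresh 10 mM DTT for about five minutes, wash, oxidize, wash and reduce again, with time-matched buffer controls. Reversal supports a disulfide, while persistent loss suggests other oxidation, rundown or an inaccessible bond. Peroxide can oxidize an unpaired thiol irreversibly.

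2. Measure inhibition rates at a lower oxidant dose. A fast, reversible component unique to the double mutant is stronger evidence than a larger endpoint. Also try 1 µM copper sulfate for about 40 seconds, then wash and reduce. It may link the pair while sparing the singles, but test the parent first, since copper inhibits some channels. Take the effect size from the reagent that disturbs the controls least. With R as the fraction of current remaining and assuming independent effects, inhibition from linking is roughly 1 − (R_double × R_parent) / (R_single1 × R_single2).

3. Run nonreducing and reducing blots, ideally of surface protein, blocking free thiols with about 20 mM NEM before lysis. A bond between copies of one cysteine should give dimers, whereas bonds between the two different positions can link neighbors into higher oligomers if there are more than two subunits. Monomer alone leaves an intrasubunit bond possible.

4. Pair the sensitive cysteine with serine or alanine at the other position. If inhibition still approaches 70%, the second thiol is unnecessary.

If these remain ambiguous, try cadmium bridging, tandem constructs that control cysteine placement, or mass spectrometry of the linked peptides. Even a confirmed bond shows only that the residues can approach each other, so compare formation rates at rest and during activation before assigning the contact to a state.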